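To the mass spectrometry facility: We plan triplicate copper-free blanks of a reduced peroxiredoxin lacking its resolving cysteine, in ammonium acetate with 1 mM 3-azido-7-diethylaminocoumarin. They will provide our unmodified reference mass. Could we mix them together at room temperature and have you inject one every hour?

Reply: Your blanks would wait beside a reagent assumed to have only one reaction. Deprived of their intended partner, such reagents can find another. Dyes meant for a protein's cysteine, for instance, slowly attach to its amines during long incubations. Here the other partner is the enzyme's reactive thiol, so unmodified protein will read low, and differences in waiting time could pass for poor reproducibility.

At millimolar concentration, this azide can modify that thiol within an hour, without copper or alkyne. Look for a sulfenamide at +230.27 Da (azide minus N₂) and sulfur loss at −32.06 Da. Take your reference from vehicle-only protein. Run a time course at 1 mM first, then stagger the mixing so that every replicate is injected at the same age.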